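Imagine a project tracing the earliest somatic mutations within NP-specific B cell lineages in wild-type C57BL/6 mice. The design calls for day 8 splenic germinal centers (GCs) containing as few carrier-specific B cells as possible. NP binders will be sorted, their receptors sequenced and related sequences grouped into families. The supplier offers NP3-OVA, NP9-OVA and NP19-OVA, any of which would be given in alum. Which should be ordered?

Most people would reach for NP19-OVA, the densest conjugate. We can test that choice by working forward from how the sorted cells get there.

First, NP-OVA presents two kinds of target, the hapten and the protein. B cells recognizing either can enter the response. Call their shares of the GC population N and V, respectively.

Second, hapten density sets those shares. With NP3-OVA, V exceeds N. With NP9-OVA, N exceeds V, but V remains substantial. With NP19-OVA, V is below about 0.02. Tighter multivalent binding by NP-specific cells is the likeliest reason, though obscured protein epitopes could play a part.

Third, when V is already near zero, anything that further favors the winner can take very little additional share from it. A gene's influence on competition between specificities can therefore disappear from view. Someone asking that question should use NP3-OVA and NP9-OVA and compare N/V between genotypes under each.

Fourth, this project compares sequences within NP-specific families and explicitly requires a small V. It has no contest between hapten and carrier to measure. Lowering the density would bring in the very cells that the design seeks to leave out.

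The ordinary procedure follows. Inject 100 µg of the dense conjugate intraperitoneally, mixed 1:1 with alum, and collect spleens on day 8. Stain for GC markers and with NP-PE at 1:200. To document the scarcity of carrier binders, include fresh OVA tetramers at 1:100 to 1:200. Sort the NP-binding GC cells, sequence their receptors, group them by shared rearrangement and identify mutations against the germline sequences. Expect shallow family trees this early in a response.

The first instinct is correct here, so order NP19-OVA.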